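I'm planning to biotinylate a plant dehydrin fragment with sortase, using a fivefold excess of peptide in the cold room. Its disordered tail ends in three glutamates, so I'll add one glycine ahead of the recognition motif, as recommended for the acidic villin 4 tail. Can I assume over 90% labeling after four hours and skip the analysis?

Borrowing a timing is common, but this one belongs to the villin fusion with SrtA7M and 200-fold triglycine at room temperature. Your tail, partner and temperature differ, so neither villin's slow direct junction nor its improved timing necessarily transfers.

Run a small cold-room reaction at your fivefold excess, and measure intact masses at 30 minutes and four hours. If labeling is inadequate, compare a longer spacer, two repeats of four glycines plus serine, alongside it. Without any gain, investigate enzyme, peptide and conditions. Scale up once measured conversion meets your needs.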